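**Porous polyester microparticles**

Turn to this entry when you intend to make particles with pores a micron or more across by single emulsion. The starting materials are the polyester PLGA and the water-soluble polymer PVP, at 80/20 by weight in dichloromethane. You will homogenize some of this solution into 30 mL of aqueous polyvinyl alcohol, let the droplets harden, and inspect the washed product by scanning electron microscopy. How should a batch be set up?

The phrase "some of this solution" leaves a critical quantity open. With this blend and solvent, pores are submicron at 1% of the bath volume, micron-scale at 2–2.5%, and small or absent from 3%.

1. Dissolve the polymers at 200 g/L total, keeping this constant so batches are comparable.
2. Measure 0.6–0.75 mL into 30 mL of 0.5% w/v polyvinyl alcohol, because a full millilitre already overshoots.
3. Homogenize at 10,000–13,000 rpm for one minute to form droplets, then evaporate overnight to harden them.
4. Freeze-dry, wash out the PVP to clear the pores, and sieve to 40–100 µm.
5. Image some fractured particles, since skins can conceal pores.

*Can I count on that range, and what if my pores are still tiny?*

It holds for this formulation, but isn't assured with other grades or bath sizes. Tiny pores can mean too much solution or too little. Compare 1%, 2%, 2.5% and 3%, keeping stock, speed and vessels identical. Repeat and adopt a middle peak, or extend toward the better end. If nothing differs, hold 2% and raise the PVP fraction.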